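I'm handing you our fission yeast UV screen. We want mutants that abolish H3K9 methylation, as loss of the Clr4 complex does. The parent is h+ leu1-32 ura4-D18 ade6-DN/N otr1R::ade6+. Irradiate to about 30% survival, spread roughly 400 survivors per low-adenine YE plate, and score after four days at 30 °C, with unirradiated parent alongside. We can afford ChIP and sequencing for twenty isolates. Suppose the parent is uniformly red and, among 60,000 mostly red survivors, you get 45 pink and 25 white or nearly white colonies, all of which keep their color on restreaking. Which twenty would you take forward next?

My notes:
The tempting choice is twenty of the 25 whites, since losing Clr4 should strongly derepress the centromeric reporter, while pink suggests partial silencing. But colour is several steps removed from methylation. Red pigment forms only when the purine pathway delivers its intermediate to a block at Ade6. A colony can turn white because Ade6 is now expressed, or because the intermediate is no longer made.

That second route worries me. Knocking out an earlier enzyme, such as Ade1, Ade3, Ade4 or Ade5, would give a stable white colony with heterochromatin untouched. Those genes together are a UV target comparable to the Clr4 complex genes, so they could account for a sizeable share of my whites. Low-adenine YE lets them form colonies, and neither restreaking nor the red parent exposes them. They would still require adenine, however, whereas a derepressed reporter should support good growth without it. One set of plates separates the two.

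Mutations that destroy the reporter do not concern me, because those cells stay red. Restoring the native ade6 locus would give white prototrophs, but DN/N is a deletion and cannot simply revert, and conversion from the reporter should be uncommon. Would a true Clr4 null be among the whites at all? My only control is the red parent, so the other end of the colour scale is uncalibrated. Logic cannot fill that in, and I depend on what others have found by plating such strains. The endogenous allele matters: clr4∆ looks almost white with ade6-m210 but tends to stay pink with ade6-DN/N. Near-whites in our background can be chaperone or transcription mutants, for unknown reasons, and chaperone mutants can even outgrow clr4∆ without adenine. Ranking by pallor or vigour could thus select the wrong class.

I will take twenty pinks. Because the evidence is qualitative and labs describe the shade differently, I will choose them by matching a clr4∆ strain with the same reporter and ade6-DN/N, grown alongside on low-adenine YE for four days at 30 °C.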